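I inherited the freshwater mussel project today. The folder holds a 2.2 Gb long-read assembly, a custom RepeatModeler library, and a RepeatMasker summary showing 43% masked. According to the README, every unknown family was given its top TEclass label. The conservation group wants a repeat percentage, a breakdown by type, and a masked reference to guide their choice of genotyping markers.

I could just forward 43%, but what has actually been searched for? The library mostly represents scattered elements, and RepeatMasker adds short motifs. A long satellite array could be sitting there in uppercase, looking like good marker territory. I can't tell from the summary whether that means a few megabases or several hundred.

So my first job is to turn the interspersed hits into Ns in a scratch copy and run Tandem Repeats Finder, one job per scaffold, with `2 7 7 80 10 50 500 -d -h -l 10`. I'll also try periods up to 2000 on the largest scaffold and switch if it helps appreciably.

Summing hit lengths would count some arrays repeatedly. I'll convert to zero-based BED and merge everything with the existing hits. That single file gives me both the numerator for the percentage and the softmask for the original reference. Self dot plots of what remains should expose any leftovers.

Those forced TEclass labels may inflate some classes, so I'll mark them provisional. I'll run HiTE too and send ranges, since agreement on overall interspersed content wouldn't validate the breakdown.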